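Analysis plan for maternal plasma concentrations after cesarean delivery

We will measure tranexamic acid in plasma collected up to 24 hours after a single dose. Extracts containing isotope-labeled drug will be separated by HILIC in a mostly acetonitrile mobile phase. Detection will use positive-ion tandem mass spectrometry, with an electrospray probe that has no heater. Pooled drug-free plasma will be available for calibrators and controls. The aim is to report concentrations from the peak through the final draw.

The precursor will be selected experimentally before any participant samples are run. With this source and eluent, the dominant ion of tranexamic acid is [M+ACN+H]⁺, increasingly so at higher flow. Defaulting to [M+H]⁺ would leave most of the signal unrecorded, which matters most for the final draws.

1. Initial conditions will be 75% acetonitrile and 25% aqueous ammonium bicarbonate (10 mM, pH 7.4), delivered at 0.1 mL/min. Nebulizing and drying gas will be 1.5 and 18 L/min respectively, with the desolvation line at 280 °C.

2. A standard will be chromatographed with full-scan detection. The analyst will extract traces for [M+H]⁺ and the ion 41 units above it, and confirm that they co-elute. Flow injection will not be used, because it can as much as double the apparent ratio of [M+H]⁺ to adduct.

3. The absolute intensity of each ion will be logged after any change in gas or flow, since a larger share need not mean a larger signal.

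4. If the adduct is minor or absent, [M+H]⁺ will be retained. If it is large, both precursors will be acquired in one batch of pooled plasma spiked at low concentrations.

5. Adduct measurements will use 199.3 → 95.1 as quantifier and 199.3 → 123.2 as qualifier. The response will be the analyte's adduct area divided by the labeled standard's adduct area. An unlabeled internal standard will not be substituted.

6. Calibration will extend to the level needed at 24 hours, and accuracy will be verified there. The roughly sixfold improvement in quantification limit attributed to the adduct comes only from separate signal-to-noise estimates, so our own limit will be measured. Well above the limit, the two precursors give the same concentrations.

The precursor with better low-level signal-to-noise, accuracy and precision will then be fixed for all study samples.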